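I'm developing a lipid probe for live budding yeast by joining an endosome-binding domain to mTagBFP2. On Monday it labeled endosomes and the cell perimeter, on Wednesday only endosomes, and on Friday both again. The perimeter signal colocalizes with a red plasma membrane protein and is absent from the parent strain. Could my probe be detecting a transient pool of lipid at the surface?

**Best answer:** Suspect the fluorophore first. Many mTagBFP2 fusions label the yeast plasma membrane artifactually, on some days and not others. Such signal would still match your marker and be absent from the parent.

Build the probe with GFP, changing nothing about its promoter, linker, terminus or copy number. View both probes side by side on three or more days, noting each day's share of perimeter-positive cells. Pursue the lipid idea only if GFP repeatedly labels the perimeter too. Otherwise, report a probable tag artifact. This effect is only qualitatively documented, so run the comparison before deciding.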